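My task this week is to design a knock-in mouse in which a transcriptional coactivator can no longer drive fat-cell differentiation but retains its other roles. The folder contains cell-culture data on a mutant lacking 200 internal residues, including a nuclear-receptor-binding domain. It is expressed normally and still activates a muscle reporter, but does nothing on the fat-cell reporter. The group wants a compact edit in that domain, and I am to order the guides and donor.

The standard move is to mutate the receptor contacts and start breeding, but that assumes the activity lives in what was removed. Losing 200 residues could have silenced an element next door, whatever the blot and muscle reporter show. I could spend a year making a mouse with the wrong edit.

So the order waits for more cell work. I need back-to-back deletions of about 20 residues through the whole interval and out into both sides, along with truncations from each end. I will subtract the empty-vector signal and express each as a fraction of similarly corrected wild type from that transfection.

Should a fragment work without the domain, and only a neighboring deletion within that fragment kill the response, my target moves next door. Should the sensitive spot fall inside the domain, the group's choice looks better.

Next I will fill any sensitive spot with scrambled and unrelated sequences of identical length, reading both reporters independently. If the fat-cell response comes back, the spot is probably a spacer for it, and point substitutions there would probably achieve nothing. I will design the donor around a small edit that demonstrably removes that response while sparing the muscle one.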